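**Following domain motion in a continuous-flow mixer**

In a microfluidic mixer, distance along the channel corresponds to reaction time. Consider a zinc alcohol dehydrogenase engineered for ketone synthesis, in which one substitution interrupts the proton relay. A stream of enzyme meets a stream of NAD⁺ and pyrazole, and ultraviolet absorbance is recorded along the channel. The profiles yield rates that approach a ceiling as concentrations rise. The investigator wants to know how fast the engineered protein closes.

Raising a ligand's concentration accelerates its binding but leaves later first-order steps untouched. The ceiling may therefore belong to deprotonation and adduct formation by bound pyrazole, especially when the relay is interrupted. Faster mixing cannot resolve this ambiguity, and models placing the slow step before or after binding can fit equally well.

The useful test is that closure, provided it precedes trapping, has the same constants whichever trap follows. Switch detection to tryptophan fluorescence, excited at 295 nm, and record profiles with pyrazole, with trifluoroethanol, which makes no adduct, and with the preformed anion caprate. Vary cofactor and trap to find each limiting rate, then repeat with the parent enzyme. Agreement among traps vindicates the original assay. A severe slowdown with just one exposes that ligand's chemistry.

Convert distance to time and fit the quickest trap's profiles simultaneously by numerical integration, letting each enzyme species have its own brightness. The closing and reopening constants remain model-dependent, since trapping may still contribute. This strategy has had little testing, so verify the implied dissociation constants by steady-state kinetics.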